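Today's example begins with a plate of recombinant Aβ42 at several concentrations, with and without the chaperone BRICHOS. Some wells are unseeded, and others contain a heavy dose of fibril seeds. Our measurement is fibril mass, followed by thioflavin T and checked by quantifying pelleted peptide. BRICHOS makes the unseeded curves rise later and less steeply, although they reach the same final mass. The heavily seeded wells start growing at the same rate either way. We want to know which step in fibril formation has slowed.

You would need care with this chaperone if you were counting oligomers by their activity, such as letting calcium into vesicles. BRICHOS can neutralise oligomers after they form, so a missing signal would not tell you where they came from. But look at what we measured. It is fibril mass, confirmed in the pellet, and silencing an oligomer's membrane activity cannot hide that mass. We can use ordinary kinetic analysis.

Start with the heavily seeded wells, where the initial slope mainly reports elongation. That slope is unchanged, so hold the elongation rate constant fixed. Now normalise the unseeded curves and fit the untreated concentrations together to obtain the primary and secondary nucleation parameters. Then fit the treated curves twice, freeing only the primary rate constant in one fit and only the secondary rate constant in the other.

Slower primary nucleation mostly shifts a curve later, whereas slower secondary nucleation also flattens it, as we see here. If the residuals bear that out across concentrations, report that BRICHOS inhibits secondary nucleation and give the fitted change in its rate constant.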